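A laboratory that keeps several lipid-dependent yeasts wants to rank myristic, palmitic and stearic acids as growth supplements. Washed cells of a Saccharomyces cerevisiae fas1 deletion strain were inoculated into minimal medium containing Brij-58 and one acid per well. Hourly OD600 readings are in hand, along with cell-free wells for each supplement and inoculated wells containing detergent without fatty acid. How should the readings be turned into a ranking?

Each reading combines cells and supplement turbidity, so cell signal = culture OD600 − matching blank. Stored lipid may contribute some growth, so supplement-dependent growth = rise in cell signal − rise in the detergent-only control.

That difference reflects the acid provided the carrier permits growth. Brij-58 fails this condition for lipid-starved Malassezia furfur and M. pachydermatis, for which 1% Tergitol NP-40 works. These cells, however, are a Saccharomyces synthase mutant, for which Brij-58 is suitable. Keep the carrier, calculate the differences over a common interval, and rank the acids as usual.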